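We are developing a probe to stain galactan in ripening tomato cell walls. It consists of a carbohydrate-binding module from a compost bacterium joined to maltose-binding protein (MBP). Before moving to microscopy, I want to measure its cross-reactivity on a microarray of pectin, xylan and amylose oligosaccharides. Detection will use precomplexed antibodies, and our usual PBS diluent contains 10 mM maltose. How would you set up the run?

Replace the maltose with maltotriose, or a selective probe may appear to cross-react with amylose. MBP itself grips maltotriose and longer amylose fragments well enough to stay on those spots in 10 mM maltose, some 10,000-fold above that sugar's Kd. Maltotriose has about six times the affinity and can clear them.

Make the diluent PBS, pH 7.4, with 0.1% BSA, any metal the module requires and **10 mM maltotriose**. Rest the probe and antibodies in it for 15 minutes before loading. Afterwards, rinse three times in PBS with **1 mM maltotriose**, including 0.01% Tween-20 in the first two rinses, and spin the slide dry.

Alongside, test MBP alone at the probe's molarity, both blocked and unblocked, using the same antibodies. Amylose fragments should glow only in the unblocked well. Support for the rinse concentration is thin, so raise it or use less protein if they persist.

Count a cross-reaction when all replicates show it and blocked MBP does not. Before declaring the module unreactive toward starch, retest it under a different tag, because maltotriose could mask real binding.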